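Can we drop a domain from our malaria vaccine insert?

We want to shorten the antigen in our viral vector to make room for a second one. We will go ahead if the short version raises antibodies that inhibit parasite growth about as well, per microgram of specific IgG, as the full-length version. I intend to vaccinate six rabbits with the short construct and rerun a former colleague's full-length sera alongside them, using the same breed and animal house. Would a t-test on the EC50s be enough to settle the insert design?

No. The most important change is to vaccinate rabbits with the full-length construct too, on its original regimen, in your own study.

The same vectored malaria vaccine can give two- to threefold different potency per microgram in separate rabbit cohorts, and rerunning the older sera doesn't eliminate that. You could discard a useful domain because your cohort happened to be the more potent one, or keep a useless one for the opposite reason. There is very little evidence, so threefold is not a known maximum. The cause is unsettled, and you shouldn't count on matching breed and housing to prevent it.

Here is how I would do it.

1. Define the largest potency loss you would accept. Use that and the animal-to-animal spread of log EC50 to decide whether six per group is enough.
2. Allocate one batch at random to short, full-length and negative control groups. Bleed each at the same interval after its last dose.
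3. Test all samples together, with every group evenly represented across plates.
4. Measure specific IgG by ELISA on the same tag-free antigen for all groups, using affinity-purified specific IgG to convert to mass.
5. Titrate each rabbit's purified IgG against the parasites. Calculate specific concentration as total concentration × that rabbit's specific-to-total ratio, and interpolate its EC50. If it never reaches 50% inhibition, report a lower bound.
6. Take your colleague's sera through both assays individually, as a separate group. Failure to reproduce their old values calls for checking storage and assays. Agreement suggests stable measurement but doesn't qualify them as the comparator. Setting them against your new full-length group tests for a shift between studies, although it can't tell you why and may miss one with few animals.
7. Calculate the short-to-full-length EC50 ratio and its confidence interval from the concurrent groups. A nonsignificant t-test doesn't show that they are equivalent.

Without a new full-length group, the result is only exploratory. With one, drop the domain if the interval rules out your unacceptable loss and specific IgG levels also hold up.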